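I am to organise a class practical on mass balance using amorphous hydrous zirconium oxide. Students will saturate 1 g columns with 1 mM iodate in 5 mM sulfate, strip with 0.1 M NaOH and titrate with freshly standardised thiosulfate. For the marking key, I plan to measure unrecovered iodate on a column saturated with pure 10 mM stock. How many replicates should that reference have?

Drifting titrant is the obvious threat to a marking key, but ours will be freshly standardised.

More troubling is that the reference and the things judged against it have different loading histories. What a sorbent refuses to give back can depend on the solution from which it was taken up. Replication would then only sharpen the answer to a different question.

My stock column should keep 12–20% of its iodate, while the students' columns will usually release nearly everything. I could end up penalising the best work for being too complete. A key written in millimoles retained per gram would be worse, because that amount could equal a student's whole load.

There is no fixed percentage or quantity of unstrippable iodate to put in the key. It forms under concentrated, competitor-free loading and mostly fails to appear in the weaker sulfate mixture, probably because sulfate competes for those sites too. I will start with three reference columns loaded from the class solution, at the same pH, until effluent matches feed. Each gets a brief rinse and an exhaustive strip, and their scatter will tell me whether I need more. Since fresh oxide can return less on its first cycle, reference and student columns will have the same prior use.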